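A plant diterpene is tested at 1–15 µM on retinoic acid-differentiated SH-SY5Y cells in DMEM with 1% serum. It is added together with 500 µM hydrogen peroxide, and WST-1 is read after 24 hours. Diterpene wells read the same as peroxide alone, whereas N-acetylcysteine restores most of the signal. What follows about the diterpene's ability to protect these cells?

Every well contains both compound and medium, so write:

Rescue = compound effect + compound-by-medium interaction.

One medium gives only the sum, which can be near zero in low-serum DMEM for a real protectant. N-acetylcysteine works in both DMEM and Neurobasal, so its success cannot constrain the diterpene's interaction term.

Estimating that term requires a second medium. Move parallel cultures into serum-free Neurobasal-A with 0.4% antioxidant-free B27 a day beforehand, match peroxide injury, add diterpene with the peroxide, and test whether rescue differs between media. Evidence for such masking is limited to carnosic acid, so include it at 5 µM as a check.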